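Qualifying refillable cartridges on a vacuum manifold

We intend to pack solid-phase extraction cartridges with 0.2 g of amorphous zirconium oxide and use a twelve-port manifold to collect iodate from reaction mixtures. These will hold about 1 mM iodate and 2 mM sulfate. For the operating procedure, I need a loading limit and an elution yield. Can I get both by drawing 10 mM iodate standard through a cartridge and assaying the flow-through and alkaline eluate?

Accepted answer: Qualify them with the reaction mixture itself. In small columns of this oxide, pure 10 mM iodate inflates capacity and leaves about 10–20% that NaOH will not remove. Loadings from 1 mM iodate with sulfate hold much less but usually come off entirely. Expect the same under vacuum, though washing and bed size may affect the numbers.

Draw the mixture through fresh cartridges at its normal pH until the flow-through matches it in iodate. Follow with roughly 15 mL of deionized water, then 0.1 M NaOH until elution is finished. Your yield is eluted/(applied − flow-through − rinse), and that denominator is the capacity per cartridge. Between uses, wash, draw 0.1 M HCl until it exits at its starting pH, and give a short water rinse. Test about four uses, judging the first independently.

If you want the standard for routine checks, put duplicate cartridges on each solution and treat them identically. Agreement within a few percentage points on both first and later uses validates it for yield only. Either way, set the loading limit from the mixture, below where iodate starts to break through.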